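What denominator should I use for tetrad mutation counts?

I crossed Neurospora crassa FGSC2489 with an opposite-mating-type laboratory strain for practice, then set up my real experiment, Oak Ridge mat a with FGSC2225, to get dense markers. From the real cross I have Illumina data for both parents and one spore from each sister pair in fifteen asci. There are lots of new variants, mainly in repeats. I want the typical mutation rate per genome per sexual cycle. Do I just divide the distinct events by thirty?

Dividing by thirty would give you about half the proficient rate. FGSC2225 is Mauriceville, a natural mutant of rid, and it is largely deficient in repeat-induced point mutation (RIP). RIP causes most sexual-cycle mutations and acts before nuclear fusion. A proficient mate does not rescue Mauriceville, so expect a handful of mutations per cycle on its side and perhaps a hundred or more on the other. Abundant variants only show that at least one parent is active.

Work out a rate for each parent.

1. Inspect rid in both parental sequences. Where competence is unknown, confirm activity in a cross. Your existing asci can serve as that pilot.

2. Count every new 2:2 mutation once per ascus, and use flanking markers to identify the parent it arose in. Keep the rare 3:1 events separate.

3. Define duplicates as self-alignments exceeding 65% identity over at least 100 bp. Treat their 400 bp flanks as a second class and the rest as a third. Divide each class's count by the fraction of simulated mutations you recover in it.

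4. Sum the corrected counts for each parent and divide by fifteen. Report the proficient parent's value without halving it, and show Mauriceville's separately. Averaging is justified only when both are proficient.

5. Examine each genome's signature. Active RIP puts roughly nine tenths of mutations in duplicates, overwhelmingly as C-to-T or G-to-A changes clustered on one strand. A few scattered changes suggest deficiency.

6. Tally coding mutations directly. Multiplying the total by the coding fraction overshoots roughly tenfold.

The evidence on Mauriceville is limited. Its defect may be partial, and rid has not been separated from the rest of its background, so let step 5 confirm how your stock behaves. You will also need several crosses with proficient strains before using the word "typical", because they vary widely.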